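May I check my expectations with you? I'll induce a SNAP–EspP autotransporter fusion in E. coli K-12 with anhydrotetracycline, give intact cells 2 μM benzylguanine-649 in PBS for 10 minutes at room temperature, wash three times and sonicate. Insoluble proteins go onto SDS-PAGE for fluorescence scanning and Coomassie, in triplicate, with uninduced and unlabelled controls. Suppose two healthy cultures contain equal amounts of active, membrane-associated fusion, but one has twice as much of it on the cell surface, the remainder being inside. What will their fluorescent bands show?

SNAP attaches one dye covalently to itself, and that label survives SDS-PAGE, so band fluorescence counts the active molecules the substrate could reach. The question, then, is whether it reaches the internal pool. Benzylguanine-649 is a sulfonated, negatively charged molecule of roughly a kilodalton. That is above the approximate 600 Da limit for easy passage through porins, and cytoplasmic SNAP lies behind the inner membrane as well. To even out your signals, a substantial share of the cells would have to be leaky, which isn't expected of healthy cultures after ten minutes in PBS. Three washes also remove free dye before sonication exposes the interior.

Outside, 2 μM for ten minutes should label most of the accessible SNAP, and to the same extent in both cultures. So the culture with twice as much on its surface should give a fusion band about twice as fluorescent, while the corresponding Coomassie bands look alike. Uninduced and unlabelled controls should show little or no fluorescence at that position.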